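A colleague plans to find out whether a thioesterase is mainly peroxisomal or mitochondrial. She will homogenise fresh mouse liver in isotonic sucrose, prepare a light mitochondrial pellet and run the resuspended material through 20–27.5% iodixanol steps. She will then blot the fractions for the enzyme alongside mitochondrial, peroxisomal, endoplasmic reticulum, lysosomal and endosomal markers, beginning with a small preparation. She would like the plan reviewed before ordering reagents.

The material is a mouse liver pellet going onto dense iodixanol. Under those conditions peroxisomes band at a higher density than mitochondria, and the two separate well.

There is reason to prefer finely stepped differential centrifugation in a different setting. In gently lysed human osteosarcoma cells, it separates this pair better than a light, 8–18% gradient, although that gradient still tells them apart and resolves more compartments overall. Results thus differ between laboratories, for reasons that remain unknown. She is using neither those cells nor that density range, so there is no cause to replace her method.

Her small first preparation supplies the right check. She should run every fraction on the blots, confirm that the peroxisomal marker peaks deeper than the mitochondrial one, and see where the endoplasmic reticulum, lysosomal and endosomal markers fall. She can then compare the thioesterase's whole distribution with each of theirs.

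The method suits the pair and the tissue. She should order the reagents and proceed as written.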